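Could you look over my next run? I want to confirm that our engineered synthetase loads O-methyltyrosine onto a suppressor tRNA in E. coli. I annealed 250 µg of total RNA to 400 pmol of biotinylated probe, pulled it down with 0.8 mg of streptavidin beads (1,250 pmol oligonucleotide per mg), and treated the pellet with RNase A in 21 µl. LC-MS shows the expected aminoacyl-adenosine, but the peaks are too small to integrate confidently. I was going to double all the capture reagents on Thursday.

Scaling up the whole pull-down is the usual response, but it overlooks that the product must also get back off the beads. Yours can already bind 1,000 pmol, far more than your probe. In so small a digest, twice the necessary beads can remove more than half the signal, possibly because RNase works less well. Here is my plan.

First, cut back to 1.25 × probe ÷ rated capacity, which for you is 0.4 mg. Leave the probe alone, since more is no sure gain.

Second, confirm that amount, because the evidence covers few conditions. Divide one preparation among 0.2, 0.4 and 0.8 mg, with three tubes each. After quenching, spike a fixed aliquot with leucine-enkephalin and measure the remaining liquid. Compare (summed 2′ and 3′ peak areas ÷ standard area) × (total supernatant volume ÷ aliquot volume), and adopt the smallest pellet that comes close to the best.

Third, if the peaks remain small, go to 500 µg of RNA, expecting somewhat less than double the signal. Then hold both amounts constant, including for your no-RNase and unrelated-probe controls.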